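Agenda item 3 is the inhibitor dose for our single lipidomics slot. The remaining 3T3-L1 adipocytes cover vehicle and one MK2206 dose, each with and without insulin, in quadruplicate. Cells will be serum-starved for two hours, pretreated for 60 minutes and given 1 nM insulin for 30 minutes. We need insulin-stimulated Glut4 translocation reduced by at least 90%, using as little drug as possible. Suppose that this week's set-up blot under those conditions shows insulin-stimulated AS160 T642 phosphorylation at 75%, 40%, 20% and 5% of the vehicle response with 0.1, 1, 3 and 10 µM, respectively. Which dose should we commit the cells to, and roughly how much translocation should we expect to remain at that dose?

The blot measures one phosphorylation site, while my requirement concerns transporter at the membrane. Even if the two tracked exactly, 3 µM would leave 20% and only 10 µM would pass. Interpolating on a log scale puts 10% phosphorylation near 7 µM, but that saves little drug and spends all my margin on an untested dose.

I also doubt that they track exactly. What if Glut4 stopped moving while much of the T642 signal remained? Insulin at 1 nM is submaximal, and trafficking depends on other AS160 sites and other Akt targets, any of which might fail first. I would then be raising the dose just to clear a band, and inviting unrelated lipid changes in my only run. Spare signalling capacity could bend the relationship the other way, so argument alone won't give me the direction, let alone a dose.

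That part is empirical, resting on limited experimental evidence in this cell line. With an hour's pretreatment and this insulin dose, 1 µM MK2206 usually eliminates the translocation response although T642 is only partly suppressed. A tenth of that dose tends to leave some response. The reason for the mismatch isn't established, and experience is mixed across labs.

I'll commit the cells to 1 µM and expect little or no insulin-stimulated translocation, roughly 10% at most. Since my cells could be an exception, I'll run a small surface Glut4 assay at that dose on the next available adipocytes and judge the block by that.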